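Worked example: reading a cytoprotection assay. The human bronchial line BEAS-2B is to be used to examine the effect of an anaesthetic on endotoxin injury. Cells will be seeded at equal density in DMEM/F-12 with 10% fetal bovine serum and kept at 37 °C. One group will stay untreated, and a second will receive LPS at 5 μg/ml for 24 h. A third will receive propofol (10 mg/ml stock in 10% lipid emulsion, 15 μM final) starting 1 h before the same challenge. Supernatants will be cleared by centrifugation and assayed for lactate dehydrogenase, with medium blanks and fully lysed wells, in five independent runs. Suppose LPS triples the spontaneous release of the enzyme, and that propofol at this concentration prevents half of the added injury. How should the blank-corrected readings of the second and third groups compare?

A cell in the third group first meets propofol, which partitions into its membranes within minutes, well before LPS arrives. Serum proteins bind much of the drug, but the stated protection already applies at this nominal concentration. Over the next 24 hours, cells whose membranes fail release lactate dehydrogenase, which accumulates in the medium. Centrifugation then removes detached cells, so the reading records injury during the exposure.

The cell also meets the emulsion, which could scatter light or have effects of its own. However, 15 μM propofol is about 2.7 μg/ml, a dilution of roughly 3,700-fold that leaves about 0.003% lipid. Droplets may survive centrifugation, but at this level their absorbance should be small beside a threefold rise in signal. An emulsion-only group would help attribute protection to the drug itself, but is unlikely to alter the comparison.

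The released enzyme then waits in warm medium alongside enzyme from the serum. The serum contribution is equal across groups and is removed by the medium blank. Some activity may decay, but the enzyme is fairly stable over a day, and losses should be similar in both challenged groups.

If spontaneous release is one unit, LPS gives three, of which two represent added injury. Propofol prevents one of those two, leaving two units. The third group should therefore read about two-thirds of the second, or roughly 33% lower, while remaining at twice the untreated value. The 50% protection appears once untreated release is subtracted from both.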